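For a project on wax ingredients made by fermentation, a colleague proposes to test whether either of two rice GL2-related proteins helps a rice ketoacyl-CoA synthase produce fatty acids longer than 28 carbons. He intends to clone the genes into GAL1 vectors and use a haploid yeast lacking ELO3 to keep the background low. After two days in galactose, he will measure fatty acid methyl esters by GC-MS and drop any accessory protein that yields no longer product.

This plan could discard a useful protein, chiefly because it treats one expression regime as decisive. Maize ZmKCS5 or ZmKCS6 with GL2 or GL2-LIKE stops at the native 28:0 limit in INVSc1 after two days under GAL1, although amounts roughly double. Those same pairs make 30:0 when expressed from GPD for three days in glucose. The effect is not established for rice, but he has yet to clone anything, so the GPD regime is the sensible starting point.

The host should change as well. Even under GPD, the maize pairs give no extension in haploids lacking ELO3, possibly because the background he wants to remove includes the 26:0 and 28:0 precursors they need.

I would revise the work as follows.

1. Start with wild-type diploid INVSc1, leaving its native elongase intact.

2. Clone the synthase and each accessory gene behind GPD on high-copy plasmids with different selectable markers.

3. Prepare each pair, an empty-vector strain, a synthase-only strain and a strain for each accessory protein alone. These controls will show whether a new product requires both partners.

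4. Grow independent transformants in selective glucose medium at 30°C for 72 hours. Do not keep the two-day harvest for convenience, because the extra day may be part of what makes the regime work.

5. Prepare and analyze the methyl esters as planned. Spike a spare control sample with a trace of 30:0 and confirm that it is visible, so that a missing peak means something.

6. Tabulate total very long chain fatty acids and the longest product separately. Only a longer product absent from all controls counts as extension.

If a pair meets that test, he should confirm it in diploid BY4743 and take it into fermentation work. If it makes nothing longer under GPD while the spike is clearly detected, he should record that yeast ceiling and set the pair aside for this project.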